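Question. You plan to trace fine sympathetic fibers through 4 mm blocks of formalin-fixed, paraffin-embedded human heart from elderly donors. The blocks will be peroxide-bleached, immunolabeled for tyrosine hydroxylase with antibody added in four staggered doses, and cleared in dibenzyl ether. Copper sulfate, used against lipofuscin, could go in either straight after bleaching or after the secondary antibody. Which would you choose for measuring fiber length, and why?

Model answer. A bright rim with a dark core is the familiar worry in thick tissue, but staggered dosing already addresses it in both schedules.

The real difference is whether the label is present while the background is being removed. A treatment that dims unwanted light need not be selective, and anything luminous that it reaches may be dimmed too.

Here lipofuscin is the intended target and the labeled fibers are the bystanders. Late copper costs only modest signal in thin sections, but in cleared blocks it can suppress the labeling along with the pigment, probably by acting on bound fluorophores. The finest fibers would vanish first, so length would be underestimated and the heart could seem denervated.

I would therefore apply copper before any antibody. After bleaching and two one-hour PBS washes, incubate for three hours in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, at room temperature in darkness. Wash twice in PBS for an hour each, then overnight, and begin labeling. The pigment stays suppressed through weeks of staining and clearing.

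Because results differ between laboratories, I would first compare matched pieces with and without pretreatment, including no-primary controls. At identical settings, I would measure background and background-subtracted signal at the surface and center. The pigment should fade while the fibers keep their brightness.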